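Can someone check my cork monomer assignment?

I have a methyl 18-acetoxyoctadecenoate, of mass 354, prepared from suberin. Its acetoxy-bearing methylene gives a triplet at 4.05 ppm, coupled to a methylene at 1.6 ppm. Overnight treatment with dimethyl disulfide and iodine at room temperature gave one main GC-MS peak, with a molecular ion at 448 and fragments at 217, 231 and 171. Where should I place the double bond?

Assign it between carbons 9 and 10, using the ordinary cleavage between the two sulfur-bearing carbons. Your molecular ion is 94 above the starting ester, as a bis(methylthio) adduct should be. The ion at 217 contains the methyl ester end through carbon 9. The ion at 231 contains the remaining nine chain carbons and loses acetic acid to give 171. As a check, 217 and 231 sum to 448.

Acetoxy chains need another reading when the oxygen-bearing carbon directly adjoins the double bond. Those allylic acetates slowly give mainly two mono(methylthio) alkenes, 12 below the starting mass, with tris(methylthio) products remaining minor even after four days. Free allylic alcohols mostly add normally, but acid hydrolysis turns their adducts largely into those thioethers too.

Your NMR shows that the acetoxy-bearing carbon adjoins a saturated methylene, so the acetate is not allylic and that substitution route is unavailable. You need neither a longer reaction nor a separate hydrogenation. Report methyl 18-acetoxyoctadec-9-enoate.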